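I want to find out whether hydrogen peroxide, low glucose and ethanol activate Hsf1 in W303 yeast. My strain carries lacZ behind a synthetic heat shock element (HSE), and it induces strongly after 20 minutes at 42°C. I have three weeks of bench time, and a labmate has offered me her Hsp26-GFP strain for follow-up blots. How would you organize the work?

The usual plan, screening with lacZ and confirming with Hsp26, could discard real responses. Both report heat, but HSE-lacZ can detect peroxide while barely registering glucose starvation, and tagged Hsp26 or Btn2 can do the reverse.

Use both strains from the start, and build Btn2-GFP too. Test each against every stress in exponential cultures, varying dose and time. Divide treated signal by matched mock signal, and assign each stress its reproducible responders. One responding reporter makes a candidate. Results differ between labs, so check these blind spots in your own strains.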